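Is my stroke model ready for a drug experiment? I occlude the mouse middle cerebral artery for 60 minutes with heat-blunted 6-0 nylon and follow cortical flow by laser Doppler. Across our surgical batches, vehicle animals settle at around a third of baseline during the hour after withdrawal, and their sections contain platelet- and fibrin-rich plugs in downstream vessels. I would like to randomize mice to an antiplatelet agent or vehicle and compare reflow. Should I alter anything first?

You can go ahead with the model you have.

Filament experiments can mislead when the obstruction is almost entirely mechanical. Withdrawal then restores most of the flow in untreated mice, and an effective antiplatelet agent has little opportunity to show a benefit. In that situation, drying fibrillar collagen onto the tip is a way to encourage thrombosis and leave a lasting deficit.

Your vehicle animals, however, remain at about a third of baseline across batches, and you see platelet-rich plugs in their vessels. You already have a reproducible thrombotic deficit with ample room for improvement. Coating would introduce another variable and might worsen injury for no gain.

I would run the comparison as follows.

1. Keep the filament preparation, tip diameter, mouse weight range, anesthesia and temperature control as they are.
2. Choose the primary endpoint beforehand, such as mean flow over the last ten minutes of the first hour after withdrawal. Use the variance of your existing controls and the smallest worthwhile improvement to calculate group sizes.
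3. Randomize to drug or concurrent vehicle within each surgical day. Fix the dosing time, and blind both the surgeon and the analyst.
4. Convert each reading to a percentage by dividing it by that animal's preocclusion value and multiplying by 100. Accept an occlusion only if flow falls below 20%.
5. Remove the filament at 60 minutes, and keep the probe in place for a further hour.
6. Exclude unsuccessful occlusions and vessel perforations under rules written in advance. Retain mice whose only problem is low reflow, and report deaths by group.
7. Report the difference between groups with its confidence interval. At 48 hours, see whether neurological scores and infarct volumes, corrected for swelling, agree with it.

Provided the concurrent controls behave as your earlier ones did, you can interpret that difference in the ordinary way.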